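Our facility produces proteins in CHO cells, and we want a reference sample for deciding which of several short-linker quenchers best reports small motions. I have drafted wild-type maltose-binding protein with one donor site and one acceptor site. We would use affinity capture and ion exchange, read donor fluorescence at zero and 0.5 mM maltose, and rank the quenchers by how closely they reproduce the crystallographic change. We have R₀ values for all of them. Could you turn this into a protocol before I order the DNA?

Change the pocket before you order. Wild-type protein from mammalian cells can purify already closed, apparently carrying a host ligand that withstands washing and ion exchange. Maltose's quick release is no guide to that ligand's behavior. Every quencher would then seem unable to detect motion. The evidence is limited and concerns HEK293T cells, so treat this as a possibility to test in CHO cells.

1. Order W340A versions, which weaken binding so that the protein can open. Include a wild-type version for comparison. If it switches fully, it is usable too.

2. Design two labeling pairs, one across the cleft that shortens on closure and one behind the hinge that lengthens. Also make controls lacking the acceptor site.

3. Titrate the labeled mutant, expecting a Kd near 280 µM in place of the usual 2 µM. From occupancy = [L]/(Kd + [L]), your 0.5 mM would give only 64%. Use about 10 mM to reach 97%.

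4. Measure donor fluorescence with and without acceptor in each state. Call the with-to-without ratio Q, and calculate E = 1 − Q(sample)/Q(control).

5. Confirm that maltose moves the two efficiencies in opposite directions, saturably and by roughly the predicted amounts, before assigning the open structure. If both pairs read closed and stay there, suspect bound ligand ahead of faulty probes. Should you need the natural pocket, try bacterial expression or unfolding and refolding, and repeat this test.

6. Convert efficiencies to distances. A spread of distances makes direct inversion of E = 1/[1 + (r/R₀)⁶] understate the motion. Average the equation over a Gaussian with a full width at half maximum of 8 Å, and solve for the mean that matches your E. That width is an assumption, so repeat over 6–9 Å. This adjustment addresses a modestly compressed response and cannot explain an absent one.

Then rank your quenchers against the crystal β-carbon distances.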